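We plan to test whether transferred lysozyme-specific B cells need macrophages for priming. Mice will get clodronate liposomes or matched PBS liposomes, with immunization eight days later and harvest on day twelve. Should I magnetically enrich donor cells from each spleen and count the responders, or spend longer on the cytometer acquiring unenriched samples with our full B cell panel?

You needn't worry about the lipid carrier, since your controls receive it too.

Consider instead that you'll attribute the whole gap between groups to one cell type. A reagent with a second action folds that action into the gap. Enzymologists meet this with valinomycin, which should speed a charge-moving enzyme by removing an opposing voltage, but can also inhibit it directly, so the rate reflects both.

Clodronate's second action can be a profound fall in all splenic B cells, even at your interval. Enrichment discards the host cells that would reveal it, and you could mistake general loss for failed priming of every subset.

So acquire unenriched samples. The loss is unexplained and other labs' results vary, so check total B cells with beads and report them separately. If they drop, divide each donor subset by total B cells in the same spleen. Include unimmunized recipients of both liposomes: equal donor frequencies support that division, while equal donor numbers mean you should stay with counts.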